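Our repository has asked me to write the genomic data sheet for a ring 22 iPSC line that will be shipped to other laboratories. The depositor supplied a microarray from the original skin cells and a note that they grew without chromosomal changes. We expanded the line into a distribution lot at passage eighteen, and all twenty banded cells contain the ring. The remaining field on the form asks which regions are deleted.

Recipients will read that field as a description of their vial, and I have no measurement that supports one yet. A ring that behaves well in skin cells can lose or duplicate long stretches in iPSCs. Twenty ring-bearing spreads say little about the sequence inside those rings.

I'll have DNA from this lot run on a SNP microarray and aligned with the depositor's profile. Mean copy number is 2 × 2^L for a segment with log2 ratio L, once I've allowed for compression and noise using regions of known dosage. I'll report clear losses, intermediate values and gains separately. I'll also check for extra chromosomes and for loss of heterozygosity along 22, since cells can replace the ring with a second normal copy.

If the profiles agree, I can print the original coordinates with the lot and passage tested. Some rings last for dozens of passages, but there is too little evidence to predict which. Each new lot therefore gets its own array, and I'll advise recipients to test the harvests they actually use.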